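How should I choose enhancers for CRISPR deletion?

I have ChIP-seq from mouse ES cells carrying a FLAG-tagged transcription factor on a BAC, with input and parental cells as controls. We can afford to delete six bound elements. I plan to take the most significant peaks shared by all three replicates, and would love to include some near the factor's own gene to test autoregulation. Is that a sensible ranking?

Before ranking, remove all candidates within the BAC's full source interval. Its extra copies align there, probably inflating background into peaks that can survive both controls. All three replicates share those copies, so agreement could steer you toward deleting unbound DNA.

Get the boundaries from the clone record or its aligned end sequences. Compare the number of calls inside with total peaks × clone length / mappable genome size, and with equally long stretches on either side.

Next, learn the motif from peaks elsewhere. Readmit a candidate only with separate evidence, such as a strong match near a well-defined summit. Scan random windows of the same width within the interval, since a motif found everywhere says little. Your autoregulation candidates must meet this standard too, or stay unresolved.

Confirm that the cluster is gone and the rejected peaks are comparatively motif-poor, record the boundaries and your decisions, and then pick six.

This precaution rests on little evidence and can discard real motif-free sites. If the interval had normal peak density and motif content to begin with, a flag may be enough.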